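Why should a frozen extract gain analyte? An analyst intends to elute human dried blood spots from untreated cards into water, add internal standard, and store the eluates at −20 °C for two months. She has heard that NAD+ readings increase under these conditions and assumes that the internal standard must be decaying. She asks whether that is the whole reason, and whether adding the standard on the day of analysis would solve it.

Most analysts would first try adding fresh standard after thawing. That would help only if loss of the standard were responsible. Such loss could raise the calculated concentration, but the more plausible account is that enzymes outlast drying and form NAD+ in the eluate, perhaps out of NADP. In that case a fresh standard would faithfully measure an amount that was already too high.

The effect is firmer than either explanation. Over a couple of months, readings from untreated and DMPK-A cards grow by a factor of about 1.5 to nearly 3. They are therefore not minimum estimates and cannot rule out deficiency.

Two measures prevent this. One is to mix the eluate with twice its volume of acetonitrile before freezing. The other is to collect on DMPK-B cards, kept at 4 °C. Solvent added after storage leaves the error in place, so affected results must be replaced from spare spots in validated storage or from a new collection.

This analyst should add acetonitrile at elution and confirm that stored portions read within 85–115% of portions analysed immediately.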